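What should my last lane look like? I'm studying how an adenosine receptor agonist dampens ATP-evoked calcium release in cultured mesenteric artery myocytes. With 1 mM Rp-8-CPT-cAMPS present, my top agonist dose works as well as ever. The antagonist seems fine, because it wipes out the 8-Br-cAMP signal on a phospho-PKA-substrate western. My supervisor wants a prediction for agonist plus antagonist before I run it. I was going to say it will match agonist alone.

Best answer: Predict a lane that is weaker than agonist alone but still above basal.

Your guess assumes the western has as much spare signal as the calcium response. Dampening calcium may take only one small, saturated pool of PKA. The western adds up many pools, so it can fade considerably before your top-dose response changes. Here is how to check.

First, run the same agonist dilutions for cAMP, phosphorylation and calcium. Function can be over a hundred times more sensitive than cAMP accumulation, but that tells you nothing definite about the bands.

Second, and most usefully for your question, pick an analog dose whose bands match the agonist's. Test both with and without antagonist, including basal lanes. Fractional inhibition is 1 − (stimulated minus basal, with antagonist)/(stimulated minus basal, without). Expect nearly one for the analog and an intermediate value for the receptor.

Third, try the ATP-site inhibitor H89, since the ranking can flip. It isn't selective, so back it up with the peptide inhibitor PKI and an inactive control. Confirm on a blot that PKI got in, and consider viral expression if the permeant form does nothing.

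Fourth, repeat the whole calcium curve with inhibitors. Give the maximum and ΔpIC50 (control minus inhibited), with 10^ΔpIC50 as the fold shift. The antagonist may shift it around threefold with the same maximum, whereas H89 and PKI may lower the maximum.

Fifth, partly block adenylyl cyclase at submaximal agonist doses. Well-mixed cAMP that scales with dose predicts a 1/f shift when a fraction f of synthesis remains. No shift points toward locally saturated sites. Check for resistant cyclase by confirming that cAMP and bands drop, and see whether a receptor producing less cAMP suffers more.

The basis for all this is one cell type, with local cAMP only inferred, so trust your own curves for the sizes.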